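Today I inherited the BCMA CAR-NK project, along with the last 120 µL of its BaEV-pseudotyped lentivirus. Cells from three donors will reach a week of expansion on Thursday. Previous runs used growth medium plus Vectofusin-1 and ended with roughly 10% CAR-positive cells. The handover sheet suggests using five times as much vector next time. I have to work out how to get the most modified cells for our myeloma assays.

Five times the dose would drain my stock and might only double the positives. I should gain more by changing the medium from its watery 0.8 centipoise (cP) to about 3 cP. That can improve transduction severalfold over plain medium, and I already have an envelope whose receptors are plentiful on NK cells. I can drop Vectofusin-1, which offers nothing extra once the medium is thickened.

Before Thursday, I need 3% methylcellulose, around 56 kDa. Grades differ, so I will time 0.1–0.8% dilutions in our capillary viscometer at 37°C, convert with cP = 0.69 × sample time / water time, and interpolate on a log-viscosity plot. If the answer were 0.45%, I would need 30 µL of stock per 200 µL well. The other 170 µL must include the vector and 100,000 cells, with IL-2 at 100 U/mL overall. I will wash after 24 hours.

The optimum rests on few donors, so I will bracket it with 2 and 4 cP alongside plain medium, at two modest doses. Day-nine viable CAR-positive counts and myeloma killing will decide.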